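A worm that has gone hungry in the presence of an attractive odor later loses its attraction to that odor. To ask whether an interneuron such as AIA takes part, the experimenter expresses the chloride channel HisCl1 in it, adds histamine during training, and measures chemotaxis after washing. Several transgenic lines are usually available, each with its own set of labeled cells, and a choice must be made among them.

Keep a broad line, such as gcy-28d::HisCl1, alongside the most specific one. Silencing AIA alone can leave learning intact, probably because other neurons compensate, so choosing for specificity risks a false negative. Once the broad line shows a histamine-dependent defect, spare AIA by expressing sense and antisense HisCl1 RNA from the long ins-1 promoter. Because this RNA can spread, target the line's GFP in the same way and check which cells go dark. If learning returns on histamine, AIA belongs to the responsible circuit, although it need not be essential by itself.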